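A fly neurobiologist would assume that a disabled silencing protein leaves neurons alone. Yet inactivated tetanus toxin can slightly alter their branching, possibly through residual activity, and so mask a subtle effect of the active form.

Coating testers expect as little of bare steel. During long wet contact, however, it can sharply reduce recoverable virus, making a good antiviral coating look useless. Both references do some of the treatment's work.

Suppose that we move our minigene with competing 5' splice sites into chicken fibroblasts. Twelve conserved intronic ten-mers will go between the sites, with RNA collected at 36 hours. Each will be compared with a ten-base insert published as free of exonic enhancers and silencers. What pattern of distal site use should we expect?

Everything here is scored against one reference, whose own activity would be subtracted unseen. Our published insert corresponds to the steel or the disabled protein. In human cells, most conserved intronic elements in this position suppress the intron-proximal site, as do some supposedly neutral inserts. If chicken cells agree, which needs checking, an active control would make suppressors score near zero and inert candidates resemble enhancers.

Passing an exonic screen does not exclude an intronic element, so a candidate matching the control may be equally active. Removing the insert changes spacing, so we have no simple equivalent of an untreated fly, and must build a baseline.

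1. Screen controls and their cloning junctions against conserved intronic motifs as well as exonic ones.
2. Transfect six to nine unrelated ten-base controls into the chicken cells in triplicate, since screening misses some active inserts.
3. Reclassify and report any that both match a motif and shift splicing as predicted.
4. Compare candidates with the average of the rest.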